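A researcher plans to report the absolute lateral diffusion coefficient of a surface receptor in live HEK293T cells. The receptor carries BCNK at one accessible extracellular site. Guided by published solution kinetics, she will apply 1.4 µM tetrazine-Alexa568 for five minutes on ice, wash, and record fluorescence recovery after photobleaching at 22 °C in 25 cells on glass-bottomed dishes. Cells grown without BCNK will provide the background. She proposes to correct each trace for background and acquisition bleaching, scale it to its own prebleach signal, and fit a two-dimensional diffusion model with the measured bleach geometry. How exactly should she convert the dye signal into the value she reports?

Does she need every receptor labelled? Solution kinetics may overstate the reaction on a cold cell surface, so labelling could be incomplete. But diffusion comes from the timing of recovery. Dividing by the prebleach signal cancels a constant labelled fraction. Low labelling would add noise without rescaling the coefficient.

Could the signal come from somewhere else? Alexa568 is charged and crosses membranes poorly, and ice suppresses uptake during labelling. Washing removes free dye, while cells without BCNK estimate nonspecific staining. Some internalisation may resume at 22 °C, but I expect little over a short recording. Could new receptors distort recovery? They arrive unlabelled, so they add no fluorescence.

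How do I then treat each trace? I subtract background from both the bleached region and an unbleached reference. I divide the first by the second to correct acquisition bleaching. I then divide by the mean prebleach ratio. I fit that curve with the two-dimensional model, using the measured initial bleach profile and leaving the mobile fraction free. That fraction is the plateau minus the first postbleach value, divided by one minus that postbleach value.

How does time become a coefficient? For a uniform circular bleach of radius w, D equals w squared divided by four times the fitted characteristic diffusion time. Equivalently, D is about 0.224 times w squared divided by the half-recovery time. I measure that half-time halfway between the postbleach value and the plateau. For another geometry, I take D directly from the matching model.

What should she report? I am confident that she can proceed as planned, with no correction for labelling efficiency or dye concentration. She should fit each cell separately and give the mean D and its spread across the 25 cells, in square micrometres per second. That value describes the mobile receptors at 22 °C.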